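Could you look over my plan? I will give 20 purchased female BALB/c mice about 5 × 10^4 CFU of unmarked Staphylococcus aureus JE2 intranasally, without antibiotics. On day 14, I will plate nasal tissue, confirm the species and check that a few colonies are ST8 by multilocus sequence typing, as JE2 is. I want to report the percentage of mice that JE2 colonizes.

A quick tally could score failed colonization as success. Such mice can yield another ST8 strain and no detectable JE2, probably because a resident keeps it out.

Culture noses and feces from each shipment before dosing, save isolates and inoculum, and cage sham-inoculated controls separately. Sequence the spa repeat region of the saved material, control isolates and 14 random endpoint colonies per mouse. Compare whole genomes if spa types are shared or baseline status is unknown. Count a mouse only when its colonies match verified JE2 and that type is absent from baseline cultures and controls.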